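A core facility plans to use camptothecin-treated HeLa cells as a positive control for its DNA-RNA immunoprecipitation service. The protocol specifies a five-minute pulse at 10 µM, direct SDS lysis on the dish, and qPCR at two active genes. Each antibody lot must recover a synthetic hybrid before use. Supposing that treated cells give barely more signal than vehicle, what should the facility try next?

A bad antibody would be most people's guess, but every lot has to pass the synthetic hybrid test. That test says nothing about whether the cells' own structures reach the antibody intact. Breaking cells open tends to undo the least stable associations first, so they appear never to have formed. In mildly heated yeast, for example, a protein can gather into visible foci yet be absent from the granule pellet, probably having let go during lysis while sturdier markers held on.

The induced hybrids have a particular weakness. They lie beside topoisomerase I molecules that the drug has trapped on cleaved DNA. SDS converts these reversible complexes into permanent nicks, which probably let the hybrids unwind during extraction. The loss falls mainly on treated samples, so the facility could discard a perfectly good inducer.

The next thing to change is the immediate lysis. After the pulse, rinse with PBS and leave both treated and vehicle cells in drug-free medium at 37°C for 15 minutes to reseal their DNA. Only then scrape them into SDS/proteinase K. Run directly lysed dishes alongside, expecting a larger ratio after recovery. Also measure protein-linked DNA at both genes by SDS/KCl precipitation, omitting protease from that lysis. If it remains elevated, try further intervals and adopt the shortest that brings it near baseline.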